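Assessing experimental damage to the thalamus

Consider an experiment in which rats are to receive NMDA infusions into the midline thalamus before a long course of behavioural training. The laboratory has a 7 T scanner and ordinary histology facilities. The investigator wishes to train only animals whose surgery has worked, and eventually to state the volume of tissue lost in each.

T2 brightness one hour after surgery distinguishes successful infusions from failures, but it exaggerates final volume roughly fivefold, and too inconsistently to correct. Low-magnification cresyl violet tracing yields about half the volume given by the neuronal marker NeuN. If stained glia conceal the border, the dye reads low; if surviving neurons lose their antigen, NeuN reads high. Findings vary between laboratories, so first compare one-hour and 24-hour scans, and both stains, in your own NMDA and vehicle rats. Screen with the early scan, and report summed NeuN-free areas multiplied by section spacing.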